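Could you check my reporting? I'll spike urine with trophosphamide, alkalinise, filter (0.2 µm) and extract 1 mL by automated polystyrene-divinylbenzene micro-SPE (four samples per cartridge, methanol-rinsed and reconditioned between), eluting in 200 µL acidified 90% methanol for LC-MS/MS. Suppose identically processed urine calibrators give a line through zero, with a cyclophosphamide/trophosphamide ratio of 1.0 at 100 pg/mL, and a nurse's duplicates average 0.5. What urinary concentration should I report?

A cyclophosphamide molecule in the nurse's urine is joined by trophosphamide before any processing begins. It then sits in alkali, where it remains essentially uncharged, passes through the filter, adsorbs to the polymer and leaves in acidified methanol. Both alkali and acid can slowly degrade it, including during the autosampler wait. However, calibrator molecules experience the same conditions, so bias would require substantial loss combined with quite different waiting times. That is unlikely in an ordinary batch.

A molecule in the fourth sample meets sorbent that has already seen three urines. Fouling could reduce its retention, but the samples are small and filtered, polystyrene-divinylbenzene tolerates these pH extremes, and methanol rinsing removes most retained material, including residual drug. Trophosphamide also meets the same bed, so any shared loss cancels in the ratio. To matter, fouling would have to remove appreciably more of one compound than the other. Cyclophosphamide is the more polar and would break through first, but so few uses are unlikely to exhaust the sorbent, and the calibrators show no sign of erratic recovery.

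The molecule therefore reaches the detector as representative parent drug, and the calculation is (0.5/1.0) × 100 pg/mL. The nominal fivefold concentration from 1 mL to 200 µL, the dilution by alkali and the extraction recovery are already built into the identically processed calibrators, so no further correction applies. The urinary cyclophosphamide concentration to report is 50 pg/mL, equivalent to 50 ng/L.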